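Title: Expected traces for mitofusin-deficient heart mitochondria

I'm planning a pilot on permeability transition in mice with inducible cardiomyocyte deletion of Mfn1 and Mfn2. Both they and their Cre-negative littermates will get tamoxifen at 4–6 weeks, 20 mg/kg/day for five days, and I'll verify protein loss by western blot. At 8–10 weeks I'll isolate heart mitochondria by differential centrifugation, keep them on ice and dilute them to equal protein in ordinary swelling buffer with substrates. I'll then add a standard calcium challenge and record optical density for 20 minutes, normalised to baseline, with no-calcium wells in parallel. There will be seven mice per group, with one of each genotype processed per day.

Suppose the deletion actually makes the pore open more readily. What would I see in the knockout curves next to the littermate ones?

Let's start with the signal. When the pore opens, solutes and water enter, the matrix swells and scattering falls. Each mitochondrion swells within seconds to tens of seconds, while the population responds over minutes, so our curve mostly tracks how many have opened.

Could calcium lower the density some other way? Taking roughly 200 µM calcium and 0.5 mg/ml protein, we add under 1 mOsm to a buffer of about 250, which is osmotically negligible. Nonspecific damage would have to rival a pore-driven fall of perhaps 20–40%, which is unlikely in fresh mitochondria over 20 minutes. Our no-calcium wells reveal spontaneous deterioration, and cyclosporin A wells would confirm the mechanism.

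Could we saturate the response? That dose is about 400 nmol/mg, around the rough few hundred that heart mitochondria tolerate. We should therefore get a lag we can resolve, and if both groups collapse immediately, we lower the dose. Smaller knockout mitochondria may also scatter differently, but baseline normalisation removes much of that, and the remainder mainly affects amplitude rather than timing.

So we expect the knockout curves to fall earlier and usually more steeply, lying below the littermate curves with a shorter time to half-maximal swelling, while the no-calcium traces stay nearly flat. The knockouts will also be lower at 20 minutes if the controls haven't finished swelling. Otherwise the curves may converge, so we should compare lag and rate rather than just the endpoint.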